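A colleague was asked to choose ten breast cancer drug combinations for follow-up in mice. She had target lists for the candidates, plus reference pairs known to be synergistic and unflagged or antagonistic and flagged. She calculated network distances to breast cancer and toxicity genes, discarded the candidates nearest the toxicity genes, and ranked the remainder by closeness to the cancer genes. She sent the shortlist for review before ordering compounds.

This shortlist may have lost the very combinations it was meant to find. Synergistic, unflagged pairs tend to have smaller raw separation from both gene categories than antagonistic, flagged pairs do. The safety filter therefore risks removing promise. She can check its direction on her reference pairs.

She should restore all candidates and run a random walk from each pair's pooled targets, with restart probability 0.5, over STRING edges scoring above 400. Non-seed genes above the elbow of the sorted probabilities then undergo positive-tailed preranked enrichment against disease and toxicity sets of 5–500 genes. This distinguishes the signals better, although cardiotoxicity and neurotoxicity can remain inverted.

Within training folds of the reference pairs, she should retain disease sets scoring higher in synergistic pairs and toxicity sets scoring higher in adverse pairs, then tune normalized-score cutoffs for balanced accuracy. Disease sets vote +1 above their cutoff and −1 below, and toxicity sets do the reverse. Averaging within and then across categories gives the new score, with positive values qualifying. Before ordering, she should inspect held-out specificity, since many adverse pairs may still pass.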